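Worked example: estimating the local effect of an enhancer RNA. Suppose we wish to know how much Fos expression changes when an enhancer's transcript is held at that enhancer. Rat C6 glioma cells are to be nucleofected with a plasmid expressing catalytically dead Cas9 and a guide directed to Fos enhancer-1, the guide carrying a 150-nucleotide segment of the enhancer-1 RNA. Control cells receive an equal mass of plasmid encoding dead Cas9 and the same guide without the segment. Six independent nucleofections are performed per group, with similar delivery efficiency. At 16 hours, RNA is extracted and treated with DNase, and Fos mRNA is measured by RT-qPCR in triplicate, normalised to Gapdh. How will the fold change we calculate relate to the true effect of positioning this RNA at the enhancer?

The fold change should estimate the effect of placing the RNA at the enhancer, because both groups share nucleofection, plasmid load and dead Cas9 occupying the same site.

The plasmid also makes many copies of the segment that never reach the enhancer, and these would inflate the estimate if they raised Fos from a distance. However, enhancer RNAs are generally thought to act near their source, where concentration matters. As a rough estimate, ten thousand copies spread through a nucleus amount to a few tens of nanomolar, whereas one copy held within 20 nm of its target is at tens of micromolar, about a thousand times higher. The segment encodes no protein, and nothing here suggests a separate route by which dispersed copies would induce Fos. A non-targeting guide carrying the segment would test this directly, but a sizeable contribution is unlikely.

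The straightforward reading holds. The Gapdh-normalised fold change should approximate the effect of tethering, averaged over the harvested cells, with its uncertainty calculated from the six nucleofections per group.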